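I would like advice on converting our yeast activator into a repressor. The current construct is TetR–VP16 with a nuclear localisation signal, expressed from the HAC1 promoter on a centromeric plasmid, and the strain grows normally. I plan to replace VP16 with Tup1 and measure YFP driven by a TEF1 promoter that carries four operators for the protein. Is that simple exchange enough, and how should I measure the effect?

Yes, go ahead with the exchange. Turning an activator into a repressor can stall yeast growth when the binding domain is Zif268, whose nine-base site probably draws the corepressor to many native genes. Your protein binds through TetR, which has a 19-base operator and allows normal growth when fused to Tup1. Keep the plasmid, promoter and localisation signal, transform, and pick colonies after the usual two or three days. Measure YFP by flow cytometry against the same modified promoter without repressor, and confirm that 50 µM tetracycline restores expression.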